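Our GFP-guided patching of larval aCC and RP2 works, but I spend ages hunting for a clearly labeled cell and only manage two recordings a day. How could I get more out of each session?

I'd put the effort into brighter labeling and screening larvae before you dissect. If you're using RN2-Gal4, its expression fades during larval life, and RRa-Gal4 is usually better in third instars, though still patchy. Use two copies of both driver and reporter where your genetics allow, since outcrossed RRa third instars with one of each may show only aCC. That varies between labs, so compare RP2 in stock and outcrossed cords. A stronger reporter such as 10XUAS-IVS-myr::GFP can also help, though it may not replace the second copy. Then sort larvae under a fluorescence dissecting scope and keep only those with several bright cells along the dorsal midline of the cord. Uncrowded, timed collections will give you plenty to choose from.

To see what is limiting you, count the clear cells in a few freshly dissected cords. If there are few from the start, it's expression. If they are bright but become hard to find at the rig, look at mounting and optics. Fix the cord flat, dorsal side up, and check the lamp alignment and GFP filter set. A camera with 2 by 2 binning will often reveal cells you can barely see by eye.

Pick two or three candidates before opening the sheath, and save their positions. Apply protease locally, typically about 1% type XIV in a broad pipette, and clear only enough to expose them. Switch to IR-DIC or oblique illumination for the approach to limit bleaching and photodamage. Adding a red Alexa dye to the internal lets you confirm identity afterward, since aCC has a contralateral dendritic branch that RP2 lacks.

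Pull and polish the day's pipettes beforehand, and give each prep about ten minutes to offer a good target before moving on. After a successful recording, try another segment if the cord still looks healthy and you haven't applied drugs, but account for cells sharing an animal in your analysis.

If labeling stays sparse, an RN2-driven FLP-out system makes early expression permanent, giving bright though mosaic cells. If you can study the two neurons separately, R94G06-Gal4 for aCC and R27E09-Gal4 for the Is neurons, including RP2, are worth testing.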